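A worm embryo's mitotic chromosomes can lack the DNA-unwinding enzyme CMG even though it assembled there earlier and its normal removal was blocked. Enzyme that never became active can vanish by then, possibly because it is unstable, and so appears never to have assembled.

Similarly, serotonin in rat orbitofrontal cortex plunges after a local chemical lesion but can recover in about three months, probably as fibres regrow. In both cases, the evidence expires before someone comes to collect it.

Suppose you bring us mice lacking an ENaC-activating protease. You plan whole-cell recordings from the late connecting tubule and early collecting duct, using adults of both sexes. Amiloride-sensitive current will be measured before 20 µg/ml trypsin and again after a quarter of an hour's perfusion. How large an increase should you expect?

You too would be inspecting the aftermath, when much of the change may have been undone. Like the bound enzyme or the serotonin deficit, the added current is temporary. It may reach several times baseline in such mice, but usually tops out within 3–5 minutes and then drops, probably because channels are degraded. Expect an unpredictable remnant of the response, mixed with the slow spontaneous rise characteristic of this segment.

For a number you can use, we recommend washing 4 µM amiloride out and back in every two minutes, continuing beyond five minutes of trypsin. Express the amiloride-sensitive current at a fixed +3 minutes relative to the cycle at −1 minute. Repeat with a mock solution change in other cells of the same segment and genotype, and subtract their mean normalized value from each treated cell's.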